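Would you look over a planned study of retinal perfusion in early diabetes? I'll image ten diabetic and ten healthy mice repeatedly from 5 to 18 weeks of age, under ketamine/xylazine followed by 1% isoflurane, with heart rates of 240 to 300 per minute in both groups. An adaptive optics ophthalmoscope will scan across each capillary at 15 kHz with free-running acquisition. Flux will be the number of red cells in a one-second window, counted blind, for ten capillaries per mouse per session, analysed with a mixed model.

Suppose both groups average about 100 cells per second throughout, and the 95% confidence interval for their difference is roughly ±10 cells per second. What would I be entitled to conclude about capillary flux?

With free-running acquisition, each count starts at an arbitrary point in the heartbeat, and capillary flow is pulsatile. That would matter if the window covered only part of a beat, but at 240 to 300 beats per minute, one second covers four to five cycles. The complete cycles average correctly, leaving only the fractional cycle to contribute error. Even if flux swung by 30% either side of its mean, that error would be at most roughly 2%, or two cells per count.

It is also equally likely to be positive or negative, and both groups share the same heart rates. It therefore shrinks further across capillaries and sessions, and the little that remains is already included in your confidence interval. Cardiac gating would not change the result. The scan rate is ample too, giving about 150 lines per cell-to-cell interval.

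With mouse treated as a random effect in your mixed model, you could conclude that mean red cell flux in the sampled retinal capillaries was similar in diabetic and healthy mice from 5 to 18 weeks of age under this anaesthesia. The interval argues against an average increase or decrease larger than about 10 cells per second, or 10%, while leaving smaller differences possible. That is an informative negative result, and you can report it as no detectable change in mean capillary flux in early diabetes, with those bounds stated.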